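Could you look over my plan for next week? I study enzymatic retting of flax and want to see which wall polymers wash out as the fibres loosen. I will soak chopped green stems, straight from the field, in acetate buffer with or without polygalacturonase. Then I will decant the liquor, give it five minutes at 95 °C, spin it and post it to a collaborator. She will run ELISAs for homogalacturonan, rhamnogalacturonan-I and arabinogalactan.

Send the liquor frozen and unheated. With un-pretreated tissue, heat can cost you much of the rhamnogalacturonan-I and arabinogalactan signal. The likely cause is precipitation of protein-linked glycans, so decanting first is no assurance, and your equally heated controls would give no warning.

1. Set up enzyme-only blanks and two replicated sets of enzyme-free stems. Heat just one set. The warning rests on limited evidence from grasses in a different buffer, so this tells you whether flax is affected.
2. Give everything else 5 minutes on ice.
3. Clarify all samples at 4,000 × g for 15 minutes at 4 °C, then through low-binding 0.2 µm filters.
4. Snap-freeze single-use aliquots, store at −80 °C and ship on dry ice. Your collaborator should thaw them on ice and coat at equal dilution.
5. Have her test for continuing digestion by coating clarified control liquor plus a little polygalacturonate, with and without enzyme. If enzyme reduces the signal, she should heat a separate aliquot for homogalacturonan only.

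Return to routine heating only for antibody groups where both control sets agree within replicate scatter.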